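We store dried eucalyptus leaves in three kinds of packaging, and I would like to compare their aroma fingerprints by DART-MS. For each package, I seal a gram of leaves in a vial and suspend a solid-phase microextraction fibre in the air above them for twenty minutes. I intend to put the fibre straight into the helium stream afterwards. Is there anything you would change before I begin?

Put each fibre into the stream promptly and at the same position, because delay loses volatiles and placement changes the signal. Your direct exposure is fine. If the leaves themselves faced the hot gas, they could scorch and scatter fragments into the inlet, and I would enclose them in folded filter paper. Your fibre has touched only vapour, so it carries no plant debris. Leave it uncovered, stay within its coating's temperature limit, and keep sampling times equal. Recondition it and record a fibre blank between vials.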